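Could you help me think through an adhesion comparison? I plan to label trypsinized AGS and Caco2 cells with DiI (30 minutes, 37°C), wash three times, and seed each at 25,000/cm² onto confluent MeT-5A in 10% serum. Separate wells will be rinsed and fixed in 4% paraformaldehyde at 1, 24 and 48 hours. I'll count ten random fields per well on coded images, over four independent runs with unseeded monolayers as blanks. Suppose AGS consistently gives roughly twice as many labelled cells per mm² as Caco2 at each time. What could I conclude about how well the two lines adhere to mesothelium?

A count of labelled cells reflects attachment, followed by any division, death or detachment. Proliferation is the obvious competing explanation, because AGS divides roughly once a day, Caco2 is usually slower, and DiI passes to daughter cells. That could produce a twofold gap by 48 hours. It cannot do so in one hour, however, and the full difference is already present then. If faster growth were driving the result, the ratio would start near one and widen. The later counts still mix growth with retention, so they are not independent measures of adhesion.

Unequal detection is another possibility. Caco2 tends to form clumps, and neighbouring cells with patchy DiI can be counted as one. To explain the result, about half the attached Caco2 cells would have to be missed at every time point. The seeding density is only 250 cells per mm², so cells from a well-dispersed suspension should be mostly separate, rounded and bright at one hour. An error that large would be apparent in the images. Dye transfer to mesothelium should also be minor so early.

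Trypsinization could contribute, since Caco2 often needs longer digestion and may temporarily lose more surface receptors. These recover over hours, though, and the later wells remain unrinsed until their own endpoints. A temporary handicap should let Caco2 catch up, unless faster AGS growth happened to replace it by just the right amount at both later times.

The reasonable conclusion is that AGS attaches to MeT-5A more efficiently than Caco2 under these conditions, with about twice as many cells resisting the rinse. The one-hour counts provide the main evidence, and the later counts show that the numerical advantage persists. The result does not measure binding strength per cell or identify the receptors responsible.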